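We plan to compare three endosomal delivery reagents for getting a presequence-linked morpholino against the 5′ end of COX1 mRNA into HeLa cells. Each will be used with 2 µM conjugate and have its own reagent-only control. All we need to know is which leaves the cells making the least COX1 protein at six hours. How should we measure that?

The reagents might disturb translation themselves, but your matched controls will reveal that.

You are inhibiting a process whose template may not stay constant. When a blocked message also becomes scarce, reduced output blends fewer copies with less use of each. This morpholino can indeed lower COX1 mRNA sharply in human cells without cleaving it, possibly because translation stops. Labs' findings with ribosome inhibitors are mixed, so you would need to check the RNA before ever claiming an effect per transcript.

Your question, however, concerns total output. Whether the message is idle or gone, the protein isn't being made, and your ranking stands either way.

Use ordinary metabolic labeling. At six hours, stop cytosolic translation with emetine, pulse with radioactive methionine, and run equal amounts of protein on a gel. Express each COX1 band relative to its control, and take the reagent that gives the lowest value.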